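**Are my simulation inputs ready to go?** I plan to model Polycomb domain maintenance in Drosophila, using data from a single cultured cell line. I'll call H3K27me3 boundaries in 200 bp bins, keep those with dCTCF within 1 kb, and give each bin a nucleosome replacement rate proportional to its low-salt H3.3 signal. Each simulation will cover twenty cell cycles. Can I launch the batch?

**Best answer:** Most people would worry about boundaries being blurred by mixed tissues, but your single cell line avoids that problem.

My concern is the conversion of a concentration into a rate. It works only if whatever else sets the concentration stays constant, because anything removed slowly can pile up on a meagre supply. You see this in cells fed fluorescent dextran. Latrunculin A cuts their intake, but it also slows release, so given time they look as full as untreated cells.

In your model, H3.3 is the dye. Its abundance depends on which variant gets deposited and how long it remains. Long-lived nucleosomes that favour H3.3 could produce a peak, although that explanation hasn't been tested. Your simulation would then erase marks fastest just where real replacement is relatively slow.

So don't launch yet. The genome-wide agreement reverses at exactly the class you selected. At dCTCF-bound H3K27me3 boundaries, low-salt H3.3 peaks where metabolic labelling shows less turnover than in neighbouring chromatin, whereas both rise at GAGA factor sites. Obtain CATCH-IT labelling and nucleosome density for your line, confirm the rise at GAGA factor sites, and check whether the boundary dip persists after allowing for occupancy. Then build your relative rates from the averaged, adjusted labelling profile.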